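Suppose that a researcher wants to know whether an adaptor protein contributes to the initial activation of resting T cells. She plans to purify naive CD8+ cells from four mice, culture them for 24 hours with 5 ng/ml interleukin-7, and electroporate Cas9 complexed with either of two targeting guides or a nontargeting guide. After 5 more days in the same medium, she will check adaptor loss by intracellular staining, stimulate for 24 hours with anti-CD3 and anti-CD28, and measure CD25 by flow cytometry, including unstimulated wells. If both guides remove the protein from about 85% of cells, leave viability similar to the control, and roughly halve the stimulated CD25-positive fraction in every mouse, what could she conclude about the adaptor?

Cas9 delivered with its guide as a ready-made complex can edit a cell that is not dividing, so naive T cells need no prior activation. The following five days allow existing adaptor protein to turn over, while interleukin-7 keeps the cells alive, largely by sustaining survival proteins such as Bcl-2.

Could six days in this cytokine mean that the cells are no longer resting? It would have to drive substantial division or effector differentiation. At 5 ng/ml, without receptor stimulation, it mainly maintains naive mouse CD8+ cells, with at most a little slow division, and it does not substitute for CD3 and CD28 signals. The nontargeting cells receive the same exposure, and the unstimulated wells would reveal any background CD25. The antibodies therefore still provide these cells' first activation.

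She could conclude that the adaptor contributes to the initial activation of resting CD8+ T cells, as measured by CD25 induction at 24 hours. Agreement between two guides makes an off-target explanation unlikely, staining confirms protein loss, similar viability argues against a general loss of cell health, and the effect repeats in all four mice. The roughly 15% of cells that retain the protein probably account for some of the remaining response, but are too few to explain all of it. The adaptor is thus needed for a full response, although some cells can induce CD25 without it.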